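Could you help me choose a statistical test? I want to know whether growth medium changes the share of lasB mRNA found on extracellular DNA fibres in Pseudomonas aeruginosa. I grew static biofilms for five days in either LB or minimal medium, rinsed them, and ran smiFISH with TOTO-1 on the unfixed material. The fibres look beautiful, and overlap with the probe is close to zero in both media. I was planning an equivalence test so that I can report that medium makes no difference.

Testing those overlap values would be the normal next move, but they would probably be near zero however much RNA the fibres carried. Binding to the DNA hides the transcript from probes, so you may be comparing two false negatives. Repeat the imaging with a partial digestion first.

1. Grow fresh five-day biofilms in both media. Rinse gently, and do not fix or permeabilise them.
2. For each medium, expose parallel samples to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Use a single enzyme batch in 100 mM Tris, pH 7.5, containing 25 mM MgCl2 and added CaCl2.
3. Rinse once in nuclease-free water, then leave in fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
4. Apply 100 µL of hybridisation mix with your probes pre-annealed to fluorescent FLAPs. Seal and keep dark overnight at 37°C.
5. Wash gently, give 2 µM TOTO-1 for 15 minutes and image, setting contrast on the fibres rather than dead cells.
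6. Record probe brightness and fibre continuity. After thresholding, calculate the Manders coefficient as probe intensity in extracellular DNA pixels divided by total probe intensity.
7. Take the smallest dose that gives clear labelling of continuous fibres in both media. Expect 0.05–0.1 mg/mL, with some fragmentation at the upper end. Keep undigested samples to document structure.
8. At that dose, run scrambled-probe, FLAP-only and lasB knockout controls, plus sense probes to check for binding to exposed DNA. An ssrA probe should label only cells.
9. Process independent cultures identically, average the coefficient within each, and estimate the difference between media with a confidence interval. Set any equivalence margin beforehand.

Describe the outcome as accessible RNA in a partly digested matrix. This approach has had little testing across growth conditions, so if your titration finds no dose that suits both media, do not compare their coefficients directly.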